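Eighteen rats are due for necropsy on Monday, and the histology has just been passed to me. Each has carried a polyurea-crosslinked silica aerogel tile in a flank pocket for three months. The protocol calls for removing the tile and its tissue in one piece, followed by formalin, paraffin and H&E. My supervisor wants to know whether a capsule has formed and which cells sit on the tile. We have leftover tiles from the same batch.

The thing to arrange now is a supply of egg albumin-coated glass slides. The tiles should come through the processor and the microtome, but slices of this aerogel are easily shed from silane, Superfrost and poly-L-lysine surfaces near the start of a staining run. I would get a capsule around an empty pocket that resembles a cyst. Worse, the very cells my supervisor cares about could wash away with the tile. On albumin, the slice can last through H&E and coverslipping.

On Monday I will photograph each specimen and write down whether the tile is present, how large it is and what state it is in. That lets me trace any later disappearance to our handling. A leftover tile will be processed alongside them.

I will put the coating in writing for whoever helps with cutting. We will take several 5 µm sections per block, as something this hard may need a few tries. Polymethylmethacrylate embedding with plastic slides would also hold the tile, but the plastic's refractive index would spoil the microscopy.

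Albumin is not well validated, so I will pilot one tissue section and one from the leftover tile. I will check each before the wax comes off and after the coverslip goes on. A tile absent at the outset sends me back to cutting and transfer. One that disappears in between means adhesion needs fixing before I stain more.

Any final slide with a gap gets recut onto albumin. If the block is exhausted, we will score the neighboring tissue and call the tile area and damaged interface not assessable, without inferring degradation.

Our reader will get the coating details and the control slide, because even unimplanted aerogel picks up dye and can look streaked, blotchy or partly blurred. We will also avoid calling surface contact ingrowth, since the nanometer pores are beyond a light microscope.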